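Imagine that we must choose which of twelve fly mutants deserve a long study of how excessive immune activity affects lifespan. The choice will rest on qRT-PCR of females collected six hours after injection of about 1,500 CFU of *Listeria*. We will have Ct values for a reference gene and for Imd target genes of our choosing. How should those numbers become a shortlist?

Base the shortlist on *Attacin D*. Each efficient PCR cycle doubles the product, so with ΔCt = target Ct − reference Ct, relative expression is 2^(infected wild-type ΔCt − infected mutant ΔCt). This ratio exceeds one only if the target responds to lost repression. Here, Pirk or Pickle loss lifts *Attacin D* but not Diptericins, so a Diptericin ranking would discard such mutants. Because labs' results differ, run a *pirk* mutant too, plus unchallenged controls. If its ratio is not above one, revise the time, dose or transcript. Otherwise, shortlist lines with reproducibly raised *Attacin D*.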